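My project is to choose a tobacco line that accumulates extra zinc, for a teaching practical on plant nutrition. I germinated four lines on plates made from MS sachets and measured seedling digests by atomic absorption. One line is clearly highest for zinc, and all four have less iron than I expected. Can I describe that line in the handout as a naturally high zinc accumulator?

That label could present a medium-dependent difference as a fixed trait. Packaged MS may contain citrate, which the original formula omits, and one product has 50 µM. In Arabidopsis it can decrease iron and make genotypes diverge in zinc, although the evidence is sparse and may not extend to tobacco.

Weigh out MS from its component salts, and grow all four lines with 0, 50 and 100 µM added citrate at pH 5.7. Measure replicate pools of identical age. If your line leads only with citrate, state that condition in the handout.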